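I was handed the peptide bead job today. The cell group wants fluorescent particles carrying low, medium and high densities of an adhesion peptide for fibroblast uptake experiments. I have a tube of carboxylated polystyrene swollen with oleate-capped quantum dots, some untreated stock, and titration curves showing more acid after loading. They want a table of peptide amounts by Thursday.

Those curves come from protons finding acid groups, including ones no peptide could approach. The dots settle at the surface, probably covering carboxyls, and their oleate seems to inflate the count. I might have only a third of the stock's couplable sites, in which case my medium and high doses could both saturate. That fraction comes from one bead system, so I need my own number from the loaded tube.

I'll run both stocks in replicate, with no-EDC and solvent-only controls. Each 5 mg portion gets an hour of excess EDC/sulfo-NHS in MES at pH 5, then N-APPA overnight in phosphate at pH 8, at increasing doses to prove saturation. Tomorrow I'll wash, cleave with 4 mM TCEP for 45 minutes, and pool the supernatant with two washes, leaving the scattering beads behind.

From blank-corrected absorbance at 343 nm, I get nmol/mg as 10⁶AV/(8,000lm), with volume in mL, path in cm and mass in mg. I'll set all three targets below that ceiling, then tune peptide input separately.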